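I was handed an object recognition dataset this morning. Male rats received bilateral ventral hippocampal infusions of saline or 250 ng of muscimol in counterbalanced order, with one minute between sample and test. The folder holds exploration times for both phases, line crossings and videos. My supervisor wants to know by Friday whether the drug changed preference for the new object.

I would worry with ventral picrotoxin, which at 100–150 ng can cause seizure signs and reduce sampling, mimicking forgetting. But these rats received muscimol, which strengthens inhibition, so that cause is absent and I need no seizure rescoring. I will compare (novel − familiar)/(novel + familiar) between treatments with the usual paired test. Since laboratories get mixed results, I will make my routine check of sampling and activity. My conclusion will cover the ventral hippocampus only, because the dorsal part can matter even at one minute.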